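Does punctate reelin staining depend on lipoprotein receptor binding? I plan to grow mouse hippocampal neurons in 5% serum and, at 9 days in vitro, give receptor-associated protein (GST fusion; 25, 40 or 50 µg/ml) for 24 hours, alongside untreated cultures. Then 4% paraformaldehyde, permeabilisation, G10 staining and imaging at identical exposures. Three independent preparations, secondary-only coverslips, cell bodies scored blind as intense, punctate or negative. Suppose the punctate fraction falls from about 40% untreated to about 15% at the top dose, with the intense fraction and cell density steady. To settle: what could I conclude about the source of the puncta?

Let's follow a reelin molecule in the medium. It binds ApoER2 or VLDLR on a neuron, enters endosomes within minutes and is degraded over hours. Once we add receptor-associated protein (RAP), it finds those receptors occupied. Our doses are roughly 400 to 800 nM, well above RAP's nanomolar affinity, and 24 hours gives old puncta time to clear. Fixation then catches the cell with its uptake still suppressed.

Could the neuron be responding to GST instead? The tag would have to remove over half the punctate population while sparing the intense cells. GST has no established affinity for reelin or these receptors, whereas RAP is a strong competitor, so that is unlikely. A GST-only well would confirm it.

Could a day of blockade make the neuron sick, or shut down its own reelin synthesis? RAP also blocks relatives such as LRP1, so the cell loses some lipoprotein uptake. But steady density and an unchanged intense fraction argue against cell loss or a general fall in production large enough to explain the result.

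We can therefore conclude that much of the punctate staining depends on RAP-sensitive lipoprotein receptors, and most likely represents extracellular reelin that these cells have bound or internalised. The intense cells are the likely suppliers, although we haven't traced the protein or excluded a contribution from serum. We also haven't identified the particular receptor, and the remaining 15% could reflect incomplete blockade or the cells' own synthesis.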